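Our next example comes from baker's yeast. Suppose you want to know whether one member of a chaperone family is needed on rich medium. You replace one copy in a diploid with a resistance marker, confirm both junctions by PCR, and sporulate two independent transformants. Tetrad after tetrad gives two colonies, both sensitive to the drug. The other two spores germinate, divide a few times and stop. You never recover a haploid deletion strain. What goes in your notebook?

Write "essential under these conditions". You would hold back if you had simply transformed haploids and got nothing. A faulty construct fails every time, and in a redundant family such failures can outnumber the essential genes, so that result would be undetermined. But look at our diploid. The deletion is already there, verified, and meiosis hands it to two spores in every four. Failed integration cannot explain why those spores stop dividing. You have watched cells inherit the deletion and cease to proliferate, so the usual reading stands.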